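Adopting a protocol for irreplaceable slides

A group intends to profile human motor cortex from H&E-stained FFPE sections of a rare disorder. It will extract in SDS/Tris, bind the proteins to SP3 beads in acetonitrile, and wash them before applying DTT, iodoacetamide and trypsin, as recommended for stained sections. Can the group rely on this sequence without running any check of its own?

Washing the bead-bound proteins before reduction and alkylation is the decisive step, and the group has it in the right place. For this tissue and chemistry, it can be relied on to give about the yield of unstained sections and profiles that cluster by donor. Treating the lysate first would forfeit up to 80% of the peptide. Even so, irreplaceable slides merit a brief rehearsal, particularly as staining recipes vary.

The preparation runs as follows.

1. Remove the coverslip and mounting medium, collect the tissue, and extract it in SDS/Tris with the usual FFPE heating. Leave out DTT and iodoacetamide.
2. Add SP3 beads and bind the proteins with acetonitrile.
3. Collect the beads on a magnet, discard the liquid and wash them.
4. Resuspend in digestion buffer and reduce. A sensible starting condition is 10 mM DTT at 50 °C for 45 minutes.
5. Alkylate, starting with 20 mM iodoacetamide at 22 °C for 45 minutes in the dark.
6. Digest with trypsin, recover the peptides and assay them.

For the rehearsal, take matched H&E and unstained sections of expendable brain. Put half of each lysate through these steps, and reduce and alkylate the other half before adding beads. Compare the peptide obtained from equal amounts of tissue. Do not judge by protein identifications, which remain similar when equal peptide amounts are injected.

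Low H&E yield only in the halves treated as lysate confirms both the problem and its cure. No gap means that neither order is losing yield to the stain. A gap under both orders indicates a separate loss or dye interference with the assay, so spike a known amount of peptide standard into each digest and see whether it reads correctly.

Once the washed-first H&E samples roughly match their unstained partners, process the motor cortex slides as planned.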